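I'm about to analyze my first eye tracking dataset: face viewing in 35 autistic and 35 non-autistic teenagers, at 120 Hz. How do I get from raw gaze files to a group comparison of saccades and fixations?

Run everyone through one scripted pipeline, checking data quality first, because poorer tracking in one group can masquerade as shorter fixations and extra or smaller saccades.

1. Choose a few outcomes beforehand, such as proportion of face time on the eyes, fixation duration and saccade amplitude. Peak velocity is rough at 120 Hz.
2. Convert pixels to degrees, split into trials and plot some raw traces.
3. Compare accuracy, precision and data loss (each participant's percent invalid samples) between groups.
4. Interpolate gaps under 75 ms and remove blinks with 50 ms margins. Drop trials missing over 30% and participants losing over half their trials.
5. Detect fixations with I2MC, which tolerates noise, using a 60 ms minimum. Take saccade amplitudes from successive fixations with no gap in tracking. With clean data, a 30°/s velocity threshold is simpler. Inspect five participants per group either way.
6. Draw generous eye, nose and mouth regions, at least 2° across, blind to group.
7. Fit mixed models in lme4 with group, age and sex as predictors and random intercepts for participant and face. Log-transform durations, use a beta or logit model for proportions, and apply Holm correction.
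8. Check that the groups overlap in loss, then add percent invalid samples as a continuous covariate and report both fits. Do this even if loss is small or stems from autism itself, since gaps can clip or remove saccades. A difference that disappears may be real, but can't be separated from tracking quality.

Report confidence intervals and exclusions by group, since your sample reliably detects only about d = 0.7. Then rerun on quality-matched participants to see whether the differences survive.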